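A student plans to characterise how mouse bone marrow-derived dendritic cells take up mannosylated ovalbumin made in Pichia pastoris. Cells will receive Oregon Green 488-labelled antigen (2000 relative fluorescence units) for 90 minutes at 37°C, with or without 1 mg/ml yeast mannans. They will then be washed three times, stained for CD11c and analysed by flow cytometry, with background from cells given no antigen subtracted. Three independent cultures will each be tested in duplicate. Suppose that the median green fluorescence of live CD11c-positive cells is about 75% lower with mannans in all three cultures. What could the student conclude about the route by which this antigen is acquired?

The main thing to weigh is whether that much mannan could depress uptake generally. At 1 mg/ml, it supplies roughly 6 mM mannose residues but only tens of micromolar polymer. That adds well under 1 mOsm to medium of about 300 mOsm, with negligible viscosity, yet it is ample to occupy lectins that bind multivalent mannose at micromolar concentrations or below. Mannan or contaminating endotoxin could also trigger maturation, but endocytosis shuts down over many hours, and early stimulation tends to increase macropinocytosis. A 75% non-specific loss within 90 minutes is therefore unlikely.

The fluorescence could also include surface-bound antigen. However, mannose receptors recycle in roughly ten to fifteen minutes, so 90 minutes allows several rounds of delivery against a single surface load, which washing further reduces.

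Your student can reasonably conclude that most of this antigen, about three quarters at this dose, is acquired through mannan-inhibitable, mannose-binding receptors, consistent with receptor-mediated endocytosis. The remainder could be fluid-phase uptake or incomplete competition. The mannose receptor, CD206, is the leading candidate, but mannan also blocks other C-type lectins, so naming it would require specific blockade or knockout cells.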